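A hasty reader takes every malaria gene that resists disruption to be essential. Yet constructs sometimes fail for technical reasons, and where most genes are dispensable, those failures can outnumber real requirements. Repeating the selection merely repeats the fault.

Likewise, matching presynaptic spots between daily images of young mouse cortex exaggerates turnover, because a spot that simply moves is scored as one loss and one gain. Both analyses book every discrepancy as biology.

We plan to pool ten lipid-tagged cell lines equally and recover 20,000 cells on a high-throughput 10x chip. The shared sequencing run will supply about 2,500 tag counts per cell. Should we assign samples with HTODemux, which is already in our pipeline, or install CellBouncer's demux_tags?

HTODemux also takes discrepancies at face value, which lets a large ordinary population supply false exceptions. Singlets correspond to the dispensable genes or surviving spots, and a second positive tag to the failure or mismatch. Good cells would be discarded as doublets.

Denser imaging helps with moving spots, but denser sequencing can hurt here. On limited evidence, HTODemux and GMM-Demux overcall doublets increasingly beyond an optimal depth, probably by detecting modest contamination.

1. Use demux_tags, or deMULTIplex2, above roughly 100 counts per cell.
2. Estimate doublets without tags. At 0.4% per 1,000 cells, expect 8%, with nine-tenths detectable, or 7.2%.
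3. Compare calls with that figure before adding reads, which mainly help sparse or noisy libraries.
4. After changing callers, check for too few doublets and too many unassigned cells. Both hashSolo and hashedDrops with a lowered threshold can admit doublets, while default hashedDrops can reject good cells.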